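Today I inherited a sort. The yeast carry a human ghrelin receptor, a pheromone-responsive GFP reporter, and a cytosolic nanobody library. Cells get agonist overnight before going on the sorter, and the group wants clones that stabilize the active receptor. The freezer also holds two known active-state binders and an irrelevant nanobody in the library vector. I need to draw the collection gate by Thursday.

Below saturation, overnight output is roughly surface receptor multiplied by signaling retained per receptor. A binder that competes with G protein can therefore still brighten cells twofold to more than tenfold, apparently by chaperoning receptor outward, while basal signal stays put. Other pairs inhibit, and the evidence for enhancement is narrow, so I can't guess. I'll first measure background-subtracted ratios of known binders to control at zero and maximal agonist. If they inhibit, I'll collect dim cells. If they enhance, I'll collect bright ones, then keep those at baseline without agonist.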